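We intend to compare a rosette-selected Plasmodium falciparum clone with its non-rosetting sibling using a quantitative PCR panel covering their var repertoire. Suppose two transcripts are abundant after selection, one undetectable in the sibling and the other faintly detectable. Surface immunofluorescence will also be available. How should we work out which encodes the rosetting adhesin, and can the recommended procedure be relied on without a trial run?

The usual choice is the undetectable transcript, confirmed by staining, but neither measurement shows adhesion. PCR counts RNA, and fluorescence reports antibody recognition. An exclusive variant can therefore stain on nearly all mature infected cells while the faintly shared one mediates rosetting. This is known from only one cultured line.

An adhesin must attach to erythrocytes, so make both NTS-DBLα domains and raise IgG to each. Incubate each domain with uninfected erythrocytes at 100 µg/ml for one hour on ice, and detect it with its IgG by flow cytometry, alongside known binding and non-binding domains.

Obstructing that attachment should break rosettes, so compare both antibodies at 0.1–100 µg/ml for one hour at 37°C, with irrelevant and non-immune IgG.

These conditions work and can be adopted directly, with their controls. Blocking antibodies abolish rosettes at 10–100 µg/ml. You cannot assume beforehand which variant will pass, or that antibodies to a true binder will block. Test both, keep any binder, and set aside one that fails both assays if its rival passes.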